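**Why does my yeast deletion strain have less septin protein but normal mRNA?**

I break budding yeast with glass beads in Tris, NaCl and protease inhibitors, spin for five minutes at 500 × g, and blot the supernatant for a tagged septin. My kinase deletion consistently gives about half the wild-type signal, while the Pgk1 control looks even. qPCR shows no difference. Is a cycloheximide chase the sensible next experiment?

**Best answer**

What stands out is that you spin a membrane-associated cytoskeletal protein in a buffer with no detergent. Even at low speed, the pellet can carry off a substantial part of such a protein. If the deletion makes more septin sediment, you could get exactly this result from cells with a normal amount. Pgk1 is soluble, so its even bands say nothing about that, and a consistent bias survives any number of repeats.

I cannot tell from your description how much septin pellets, but you can find out before committing to a chase.

1. Most importantly, make a whole-cell sample. Break equal amounts of each strain in SDS buffer, boil, and load the extract without clearing it.
2. In parallel, break matched cultures your usual way. Check by microscopy that breakage is similar, since intact cells sediment too. Draw the homogenate off the beads and reserve some as input.
3. Give the rest your 500 × g spin straight away, and keep both parts. Make the pellet up to the supernatant's volume.
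4. Boil both in sample buffer and run the same volume of each. Do not equalize them by protein assay, which would skew their proportions.
5. Make sure the pellet band, P, and the supernatant band, S, together approximate the equivalent input. Work out p = P/(P + S) for each strain, and repeat with fresh cultures.

As long as Pgk1 partitions similarly, your original mutant-to-wild-type ratio should equal the whole-cell ratio multiplied by (1 − p_mutant)/(1 − p_wild-type).

If the whole-cell signal is lower, the chase is justified, whether or not p also changes. If that signal is undiminished and p is higher, the missing septin was in the tube you discarded. Your next experiment would then be microscopy with a membrane marker, since sedimentation alone cannot distinguish proper recruitment from aggregation. Cleared extract is fine for future comparisons only if p proves negligible or equal between strains.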